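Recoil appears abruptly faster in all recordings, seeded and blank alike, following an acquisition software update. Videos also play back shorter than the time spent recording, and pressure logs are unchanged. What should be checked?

Check the real frame rate against the rate written into the video files. The update has most likely caused frames to be captured more slowly than labelled, or dropped, which compresses time and makes every device appear faster.

1. Film a running stopwatch for 60 seconds with the usual settings. Divide the saved frame count by 60 and compare it with the rate used by the player and analysis script. In existing videos, the known pressure cycle period provides the same check.
2. Inspect the per-frame timestamps. Even but longer intervals suggest reset exposure, binning, region of interest or frame rate settings. Irregular gaps suggest dropped frames, so crop the field, turn off live compression and save to a local SSD.
3. If the raw timestamps are right, check whether export now imposes a fixed playback rate or skips frames, and whether the script assumes the old interval.

Existing data are usually recoverable by reanalysing with the true timestamps. If the compression is uniform, multiply recoil times by the actual recording duration divided by the playback duration. Recordings with irregular gaps and no timestamps should be repeated.

Finish by confirming that a blank gives its pre-update recoil time, and roll back the software if the timing remains unreliable.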